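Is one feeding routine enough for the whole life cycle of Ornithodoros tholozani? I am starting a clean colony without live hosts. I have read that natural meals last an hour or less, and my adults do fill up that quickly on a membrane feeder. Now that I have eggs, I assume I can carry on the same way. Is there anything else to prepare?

You will need a separate routine for larvae: an overnight soak in the blood itself. A quick meal on an animal does not mean they can manage an artificial membrane. They seem to be too small for it, so a colony can stop at its very first meal.

Let them reach 14–32 days after hatching, in the dark at 25°C and 80% relative humidity. Pipette 100 µL of heparinized bovine blood into a 1.5 mL conical tube, drop in five larvae, and stand it in a 35°C water bath until morning. The blood should be at most seven days old and test negative for Borrelia by PCR.

Afterwards, draw off the blood, rinse three times with phosphate-buffered saline, and dry the larvae on tissue. Each swollen larva goes back to the incubator in its own ventilated tube. Flat ones can try again in a week.

It sounds like drowning them, but expect roughly nine in ten to survive. Nobody has established the best duration, so time a few tubes and confirm moulting before expanding.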